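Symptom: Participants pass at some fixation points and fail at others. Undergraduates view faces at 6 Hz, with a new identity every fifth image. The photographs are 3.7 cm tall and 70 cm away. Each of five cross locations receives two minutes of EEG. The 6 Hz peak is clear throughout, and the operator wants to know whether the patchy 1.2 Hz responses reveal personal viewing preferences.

Likely cause: These faces span only 3°, which sharply weakens the identity response. Expect roughly three quarters of people to pass at only some locations. Noise near threshold can create that pattern by itself, and the 6 Hz peak persists even when faces are too small.

Fix: Record again with faces at least 8.2 cm tall. That gives 6.7°, where detection levels off. Merely centering the cross will not help.

Verification: Sum spectral segments around the identity harmonics, leaving out multiples of 6 Hz, and pool occipitotemporal channels. Require (target amplitude − noise mean)/noise SD to exceed 1.64. Estimate noise from about 20 nearby bins, without the adjacent and two most extreme ones.

Interpretation: Look for preferences only once most participants pass everywhere. Flag baseline-corrected amplitudes more than 2.5 scaled median absolute deviations above the person's median, and confirm them in another session. If you must cut down to one location, just below the nasion is a reasonable compromise, though evidence that it is best is thin.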